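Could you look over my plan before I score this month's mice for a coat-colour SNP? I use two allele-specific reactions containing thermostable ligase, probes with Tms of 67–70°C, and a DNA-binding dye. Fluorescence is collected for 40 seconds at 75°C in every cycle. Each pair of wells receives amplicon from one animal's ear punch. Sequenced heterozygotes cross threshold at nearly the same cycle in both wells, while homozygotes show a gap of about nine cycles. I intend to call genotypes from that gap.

Your plan is sound, and you can keep the program as it is.

A 40-second read would deserve attention if you were seeking a rare allele in pooled DNA. Ligase seems to make a little false product during that step, even above the probes' Tms, and this can conceal an allele present at a fraction of a percent. However, each of your samples comes from one mouse. An allele makes up none, half or all of the template, so there is no rare signal to conceal, and your controls are already widely separated.

Put all three known genotypes and a no-template control on every plate. For each animal, subtract the reference-allele Ct from the variant-allele Ct. Call values clustering near zero heterozygous, those near plus nine homozygous reference, and those near minus nine homozygous variant, using that plate's controls to locate the clusters.

Repeat any sample that falls between clusters or comes up late in both wells, and sequence it if it remains ambiguous. Retiming the assay would be unlikely to change any call.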